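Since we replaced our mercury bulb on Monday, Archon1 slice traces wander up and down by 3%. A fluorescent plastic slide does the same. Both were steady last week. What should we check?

The likeliest cause is arc wander in the new bulb. The plastic slide shows that the problem is in the rig, and the timing points to the lamp.

First, check whether it has been burned in. New bulbs often settle after a few hours of uninterrupted running, so leave it on for half a day and allow 30 minutes of warmup before future recordings. Then recenter the arc and its mirror image and adjust the collector for even illumination, since poor alignment magnifies small arc movements.

If it still wanders, unplug it and let it cool completely, because hot bulbs can explode. Wearing gloves and face protection, check the bulb type, wattage and orientation, and that both connections are secure. Make sure the housing vents are clear and away from drafts.

After each change, record the slide for a minute at your usual settings and compare regions across the field. Regions changing by different amounts suggest arc movement, while everything changing together is more suggestive of a contact or the power supply. If nothing helps, try another bulb before suspecting the supply.

Meanwhile, dividing by an inactive reference region can remove shared fluctuations, though be wary of small responses recorded since Monday. Longer term, a red LED or 637 nm laser would be steadier and suit Archon1 better.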